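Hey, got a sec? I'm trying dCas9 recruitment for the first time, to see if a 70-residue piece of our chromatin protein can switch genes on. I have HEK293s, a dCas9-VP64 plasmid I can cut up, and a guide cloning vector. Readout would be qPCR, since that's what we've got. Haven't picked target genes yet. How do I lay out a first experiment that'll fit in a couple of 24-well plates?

I'd test three constructs on two genes: dCas9 fused to your fragment, dCas9 alone and dCas9-VP64. Swap VP64 for the fragment, keeping the nuclear localization signals and a flexible glycine-serine linker. IL1RN and ASCL1 are good targets because both are nearly silent and readily activated in HEK293s. Pool three or four published activation guides per gene, within about 300 bp upstream of the start site.

Give each plate the three constructs crossed with IL1RN, ASCL1 or non-targeting guides, in duplicate. That's 18 wells, leaving six for untransfected cells, a GFP transfection check and an anti-Cas9 blot. Run the second plate on another day.

Seed about 100,000 cells per well and transfect the next day with 375 ng dCas9 plasmid and 125 ng pooled guides. Harvest at 48 to 72 hours, DNase-treat the RNA and include no-RT controls. Normalize to GAPDH, then compare with dCas9 alone carrying the same guides. Baseline Cts may be 35 or undetectable, making fold changes shaky, so look at the raw values too.

VP64 should give tens-fold activation or more. If it doesn't, check transfection and guides first. If only your fragment fails and it's expressed, try tandem copies, an N-terminal fusion or a modestly expressed target before giving up, since chromatin proteins can be fussy about context.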